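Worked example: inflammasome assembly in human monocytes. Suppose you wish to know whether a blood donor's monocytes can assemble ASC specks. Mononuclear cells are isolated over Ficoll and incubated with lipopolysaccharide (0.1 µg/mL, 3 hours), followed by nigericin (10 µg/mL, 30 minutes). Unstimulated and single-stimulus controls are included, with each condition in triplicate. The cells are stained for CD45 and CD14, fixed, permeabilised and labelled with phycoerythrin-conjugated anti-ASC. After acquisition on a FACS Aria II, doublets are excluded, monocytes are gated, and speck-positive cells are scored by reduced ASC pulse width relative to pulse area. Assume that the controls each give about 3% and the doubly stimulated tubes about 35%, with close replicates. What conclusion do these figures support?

When ASC condenses from the whole cytoplasm into one speck, its fluorescence crosses the laser more briefly, so pulse width falls relative to area. Because this is indirect, another staining change could conceivably fill the gate. To explain a rise from 3% to 35%, however, it would have to concentrate the signal in about a third of monocytes, and only after both stimuli. Altered brightness is largely accommodated by comparing width with area, doublets give wider pulses, and antibody aggregates or direct effects of either reagent should also appear in the controls. Pyroptotic changes in cell shape could contribute, but these themselves follow inflammasome assembly. A substantial artefact is therefore unlikely.

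Pyroptosis can also remove responding cells through lysis or loss of CD14 staining. After 30 minutes this may lower the measured percentage, but it would not create the response.

The figures support the conclusion that this donor's monocytes can assemble ASC specks after LPS priming and nigericin stimulation, as expected for canonical NLRP3 activation. About 35% of recovered monocytes score positive, some 32 percentage points above background. Caspase-1 activity and IL-1β release would require separate measurements.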